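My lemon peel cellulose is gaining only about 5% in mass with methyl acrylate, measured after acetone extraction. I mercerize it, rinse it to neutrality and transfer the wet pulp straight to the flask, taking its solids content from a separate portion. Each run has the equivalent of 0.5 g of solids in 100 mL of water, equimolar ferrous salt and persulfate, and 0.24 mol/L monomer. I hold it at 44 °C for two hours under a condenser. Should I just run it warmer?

Turning up the heat is the obvious move, and here it is right. Poor grafting calls for a day's water soak when the cellulose has been dried after mercerization, which probably closes its pores. Yours goes into the flask wet from the rinse, so there is no such drying to undo.

Your temperature is low enough to explain the yield. Add the salts at 40 °C, stir for 10–15 minutes, add monomer slowly, and hold at 55–65 °C for two hours in the hood. If grafting remains poor, check the persulfate next.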